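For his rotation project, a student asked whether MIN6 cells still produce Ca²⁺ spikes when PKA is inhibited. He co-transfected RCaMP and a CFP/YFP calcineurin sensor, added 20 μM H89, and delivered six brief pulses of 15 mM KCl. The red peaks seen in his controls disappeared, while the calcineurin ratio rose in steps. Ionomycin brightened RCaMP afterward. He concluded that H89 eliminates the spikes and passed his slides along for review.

Reading spikes from RCaMP and validating it with ionomycin is common practice, but it only shows that large rises are visible. Early RCaMPs have a Kd near 1 μM. With a Hill coefficient of 2, a rise from 50 to 150 nM uses about 2% of their range, compared with 40% for YC-Nano50, whose Kd is about 50 nM. Calcineurin depends on Ca²⁺, so his stepping ratio is itself a warning that spikes may be going unseen.

He should repeat the experiment as follows.

1. Keep one set of dishes with RCaMP and the calcineurin sensor.
2. Transfect sister dishes with YC-Nano50 and RCaMP. This is the essential addition. Leave out the calcineurin sensor, which occupies the same cyan and yellow channels.
3. Give both sets identical KCl pulses with and without H89, and include buffer-only exchanges. Add the drug before the first pulse and replace it at every washout.
4. Record the background-subtracted yellow/cyan ratio and red intensity, dividing each by its baseline. Check that both Ca²⁺ indicators follow every drug-free pulse.
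5. Score both conditions from YC-Nano50, accepting only rises that coincide with pulses, reverse afterward, and exceed the buffer response.

If YC-Nano50 alone responds under H89, his slide should say that spikes persist but escape RCaMP, as measured in parallel cells. If neither responds, he should confirm that ionomycin can still raise the YC-Nano50 ratio above rest before reporting no detectable spikes.

Similar YC-Nano50 peaks would not mean unchanged spikes, because this indicator saturates and buffers Ca²⁺. RCaMP remains useful for distinguishing larger rises. Support for the affinity explanation is limited to uncalibrated traces, and direct interference with RCaMP remains possible. H89 also has other targets, so he should inhibit PKA another way before attributing the effect to that kinase.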